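A ribosomal RNA gel is supposed to reveal which Cas13d enzymes cut RNAs other than their targets. It catches only those that fragment this particular RNA. An enzyme that upsets hundreds of genes can give a spotless gel, possibly because it favours different substrates.

A proliferation screen is supposed to find T cell receptor chains that recognise a tumour. Some chains enable killing without measurable division, possibly because tumour cells give too little of the additional stimulation that division takes. Each test adds a hurdle that real activity need not clear.

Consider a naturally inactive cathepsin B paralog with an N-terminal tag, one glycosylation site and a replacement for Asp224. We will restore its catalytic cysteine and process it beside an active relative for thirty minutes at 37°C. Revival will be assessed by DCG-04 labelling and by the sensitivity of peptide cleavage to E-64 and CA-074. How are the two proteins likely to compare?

These criteria add hurdles as well, and an atypical enzyme may fall at them.

| Real activity | Hurdle | What gets missed |
|---|---|---|
| Bystander cutting | Fragmenting ribosomal RNA | A damaging enzyme |
| Tumour killing | Dividing | A useful chain |
| Proteolysis | Surviving, then binding ligands | A successful repair |

The relative should pass, while the mutant may look dead even if it works. Losing Asp224 may weaken CA-074 binding. Beyond that, a restored paralog can resist E-64, remain unlabelled and swiftly degrade itself. Those are facts about one protein, which the analogies couldn't predict, and the instability calls for faster handling as well as a more direct test.

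Add the unmutated parent and a pepsin-only mock. Activate at pH 4 and room temperature, watching for a peak within five minutes, then stop with 10 µM pepstatin A and read Z-Phe-Arg-AMC cleavage right away. Titrate inhibitors from 0.01 to 100 µM only to characterise the enzyme. Declare revival when the mutant's rate reproducibly increases with processing and concentration, and the matched parent and mock remain at background.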